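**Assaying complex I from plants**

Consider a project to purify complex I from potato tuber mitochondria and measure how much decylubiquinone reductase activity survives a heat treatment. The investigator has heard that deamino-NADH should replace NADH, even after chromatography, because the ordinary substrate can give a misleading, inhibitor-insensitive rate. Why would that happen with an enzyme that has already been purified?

It happens because purification does not always remove a second enzyme that catalyzes the same reaction. In detergent-solubilized preparations from the yeast Yarrowia lipolytica, the alternative dehydrogenase NDH2 can accompany complex I through nickel-affinity and size-exclusion chromatography, even when native gels look homogeneous. NDH2 oxidizes NADH and is largely insensitive to piericidin A, so inactive complex I appears active and resistant. Deamino-NADH largely removes the false rate because complex I oxidizes it and NDH2 uses it poorly.

Plants also have alternative dehydrogenases, so treat carryover as possible in potato preparations until checked. Assay heated and untreated enzyme with each donor at 200 µM, with and without 1 µM piericidin A, following absorbance at 340 minus 380 nm (ε = 4.81 mM⁻¹ cm⁻¹). Inhibited, untreated enzyme provides the background. An insensitive rate that persists above it with deamino-NADH calls for investigating true resistance or flavin-site side reactions.

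With carryover, expect an insensitive rate with NADH alone. Attribute that rate to an alternative dehydrogenase, and calculate heat survival from the piericidin-sensitive deamino-NADH rates.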